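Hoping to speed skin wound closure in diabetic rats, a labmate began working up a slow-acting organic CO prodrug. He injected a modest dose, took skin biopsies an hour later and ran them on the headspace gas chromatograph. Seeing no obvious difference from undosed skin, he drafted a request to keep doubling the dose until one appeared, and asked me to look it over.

I would hold the request. The instrument also counts CO that the body makes for itself, and fluctuations in that background can swamp a therapeutic increment. Doubling until the reading moves could overshoot a dose that already helps.

He should follow wound area over time at several tolerated doses, each beside a group given the matching CO-depleted material. He should then keep the smallest dose that improves closure rate by a prespecified useful margin, with a 95% interval excluding no benefit. Skin is little studied here, so biopsy CO needs checking against healing before it guides anything.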